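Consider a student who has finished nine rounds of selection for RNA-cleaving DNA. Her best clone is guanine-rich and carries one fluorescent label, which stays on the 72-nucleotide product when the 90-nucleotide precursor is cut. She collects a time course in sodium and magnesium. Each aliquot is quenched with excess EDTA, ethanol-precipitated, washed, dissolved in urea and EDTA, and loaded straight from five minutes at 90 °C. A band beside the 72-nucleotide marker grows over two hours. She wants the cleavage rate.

When can a band like this mislead us? It can do so when reaction salt reaches the loading buffer and the sample is either left unheated or allowed to cool. Some guanine-rich strands then fold compactly, even in 7 M urea, and travel with shorter DNA while still intact.

Now look at how she handled her aliquots. She chelated the magnesium, washed away the salt, melted any structure and loaded without a pause. The conditions that produce the false band are absent, and plenty of guanine is perfectly compatible with real catalysis. She should read the band as product and do the ordinary analysis.

First, she scans the gel at a setting where neither band saturates the detector. She draws boxes around precursor and product in every lane and subtracts the local background from each.

Second, she calculates the fraction cleaved, which is the product signal divided by the sum of product and precursor signals. Each visible molecule has one label, so no length correction is needed. Taking the ratio within a lane also cancels differences in how much she loaded.

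Third, she plots that fraction against time and fits F(t) = F0 + (Fmax − F0)(1 − exp(−kt)). Here F0 is the starting fraction, Fmax is the plateau, and k is the observed rate constant. She lets the plateau vary, because some molecules may never react.

Fourth, she inspects the fit. The residuals should scatter around zero, and the time points should cover both the rise and the leveling off. If the curve is still climbing steeply at two hours, she needs later points.

Finally, she repeats the time course independently and reports k with its uncertainty, along with the plateau, temperature, pH and ion concentrations. That gives her the rate she wanted, with no change to her sample preparation.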